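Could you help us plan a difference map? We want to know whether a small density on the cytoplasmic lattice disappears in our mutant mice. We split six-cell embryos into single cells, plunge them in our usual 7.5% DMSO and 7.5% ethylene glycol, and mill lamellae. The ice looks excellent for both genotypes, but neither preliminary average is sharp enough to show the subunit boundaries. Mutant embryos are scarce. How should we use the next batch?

Subtomogram alignment depends on contrast between protein and solvent, and cryoprotectant reduces that contrast. Your medium suits whole embryos and is about three times stronger than these single cells require. Ice inspection cannot expose that surplus, and simply collecting more would spend scarce mutants on unnecessarily faint particles.

Work out the freezing on wild-type cells first. Give them 3 minutes in KSOM with 1.75% each of DMSO and ethylene glycol, followed by 3 minutes with 2.33% each, and plunge them well apart on the grid. The second concentration vitrifies 6/8-cell blastomeres dependably, but the first alone does not. Test either side of 2.33% on your plunger and choose the weakest mixture that consistently avoids crystalline ice.

The gain from this change alone is uncertain, so compare old and new tomograms of similar thickness and defocus. Then freeze both genotypes identically, confirm that the wild-type average resolves your density, and filter both maps to a common resolution before subtracting. Until that density is resolved, its apparent absence in the mutant means little.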